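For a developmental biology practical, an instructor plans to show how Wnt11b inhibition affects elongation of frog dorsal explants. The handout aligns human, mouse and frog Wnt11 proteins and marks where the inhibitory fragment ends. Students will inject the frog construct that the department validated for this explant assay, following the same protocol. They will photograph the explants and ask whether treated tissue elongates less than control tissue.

**1. When would the marked endpoint need to be tested against its neighbors?**

It would need testing if someone used the alignment to design a new human or mouse inhibitor. A cut that suits one ortholog can give a feeble reagent in another. Several nearby stops should then be compared by protein abundance and by a readout such as absent versus bilateral pitx2c, which separates inhibition from overactivation.

**2. Does the class need that comparison?**

No. Students are injecting the original frog construct in the assay for which it was validated. The other species appear only on the handout, so no design is being transferred. The instructor should use the stock reagent.

**3. How should students run and interpret the experiment?**

They should inject the standard dose, cut treated and control explants from siblings, and culture them to the same stage. They then compare length-to-width ratios on coded photographs. If controls elongate and healthy treated explants remain rounder, the usual reading applies: the established inhibitor has impaired convergent extension.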